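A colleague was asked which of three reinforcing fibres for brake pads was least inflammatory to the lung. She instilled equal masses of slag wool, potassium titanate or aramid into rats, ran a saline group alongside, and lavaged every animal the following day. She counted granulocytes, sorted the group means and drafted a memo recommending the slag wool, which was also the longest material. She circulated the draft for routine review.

The recommendation should wait, because nobody has seen the lung tissue. Long mineral fibres can provoke thickening, cell clusters and congestion that may keep granulocytes out of the recovered fluid. Her preferred material could thus be the most injurious. The evidence for this is slight, comes from mice and does not establish the mechanism, but a repeat can test it in her rats.

Above all, she should set aside animals in each group whose lungs will go unwashed, with the same dose and sampling time as the rest. Short and long reference fibres should join the saline control. Should numbers be tight, she could ligate one lung for microscopy and lavage its partner with a smaller volume.

She should also state or equalise the number of fibres given. This is the dose mass divided by mean fibre mass, where fibre mass is density × π × diameter² × length / 4.

The lavage animals need three cold saline washes, with the 0.8 mL used for mice scaled up for rats and each return measured. Multiplying the cell total by the proportion of granulocytes gives the count.

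The reserved lungs should be instilled with 10% formalin, embedded with lobes flat, cut at 4 μm and stained with haematoxylin and eosin. Scattered lesions make it necessary to read every lobe. Working from coded slides and a scale chosen in advance, she should assess infiltrates, early granulomas and interstitial thickening, taking in the areas around bronchioles and vessels.

The revised memo must show both readouts. If they point the same way, that order stands. If slag wool leaves severe lesions despite its count, it cannot be called milder, and its place is tied or unresolved. It is weakly inflammatory only if both are low. A long reference detected solely by microscopy would cast doubt on the entire lavage order. Low fluid returns would be a clue, though ordinary returns cannot rule out retained cells.

She should neither apply a correction factor nor claim lasting safety, which also depends on exposure and how long the fibres persist.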